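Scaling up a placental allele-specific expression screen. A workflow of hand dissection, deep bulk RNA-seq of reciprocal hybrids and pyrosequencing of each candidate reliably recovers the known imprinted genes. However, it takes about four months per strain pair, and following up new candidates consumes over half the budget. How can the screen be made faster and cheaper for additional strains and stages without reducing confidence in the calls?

Replace candidate-by-candidate pyrosequencing with multiplexed amplicon sequencing, since follow-up is your largest cost. Build one panel of 100 to 200 amplicons covering candidates, known imprinted genes, biallelic controls and markers of decidua and maternal blood. Choose SNPs informative across several strains, ideally two per gene, and keep primers off variants.

Add UMIs before amplification and aim for 1,000 molecules per SNP, giving sampling precision of about three percentage points either way. Run six to eight independent placentas per direction from at least three litters, with F1 genomic DNA to measure assay bias.

Send fewer candidates forward by requiring reciprocal agreement across replicates and flagging maternal calls that track contamination. Keep the hand dissection, because it prevents expensive false leads.

If novel autosomal calls remain overwhelmingly maternal, suspect maternal cells bordering invasive trophoblast. They cling to fetal tissue but are diluted in bulk decidua, so their genes can escape correction, and pyrosequencing or amplicons simply reproduce the bias. Use existing spatial single-cell data to set aside candidates expressed in those cells, even if trophoblast expresses them too. Call novel maternal genes imprinted only after confirmation in purified or cultured trophoblast, or by embryo transfer into genetically distinguishable mothers.

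For additional stages, the panel alone is enough to follow existing candidates, but it cannot discover genes. Where discovery matters, retain bulk RNA-seq and downsample existing data to find the lowest adequate depth, judging by weakly biased genes. Avoid 3' counting, which loses many informative SNPs. Hybrid capture is better if you need many hundreds of genes or strains share few SNPs.

Breeding probably sets your timeline, so run crosses in parallel against one common strain and bank all stages. Before switching, test the panel blind on archived RNA, including rejected candidates, and reserve pyrosequencing for disagreements and headline findings.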